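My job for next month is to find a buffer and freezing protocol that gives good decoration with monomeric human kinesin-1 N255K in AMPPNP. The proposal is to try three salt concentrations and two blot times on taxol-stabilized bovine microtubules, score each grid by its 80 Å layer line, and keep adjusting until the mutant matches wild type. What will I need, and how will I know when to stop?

I need a different stopping rule, because I might never reach that one. The line responds to order as well as coverage. N255K gives a weaker line than wild type even when its summed segments look similarly decorated, though that likeness hasn't been put into numbers. Most likely the heads wobble or sit at assorted angles, with damaged lattice or slightly lower occupancy perhaps playing a part. I could spend the month trying to fill sites that are already occupied.

So before changing any buffer, I will look at coverage directly in my first images. I need two controls imaged under similar conditions: microtubules with wild-type motor and microtubules with none. I'll throw out disrupted tubes, which do turn up with this mutant, align the remaining segments, and sum the same number from each of the three sets. Then I'll compare the density outside the wall. The bare sum shows me what empty looks like, and the wild-type sum gives me my target. Moving heads can dim a sum too, so I won't treat it as an exact count.

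I'll also spin the motor with and without microtubules, in my grid buffer with AMPPNP. If it pellets with them and stays in the supernatant alone, it binds. That only tells me about the solution, since evaporation concentrates the buffer on a grid.

Low summed density together with good pelleting would justify working on grid preparation. I could then try diluting about 5- to 10-fold into water before freezing, holding AMPPNP at 2 mM, although only anecdote supports that trick.

If the density is already close to wild type, I'll keep that condition however faint its line, look into head and lattice disorder, and expect limited resolution. The three sums come first, and the salt and blotting series waits on them.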